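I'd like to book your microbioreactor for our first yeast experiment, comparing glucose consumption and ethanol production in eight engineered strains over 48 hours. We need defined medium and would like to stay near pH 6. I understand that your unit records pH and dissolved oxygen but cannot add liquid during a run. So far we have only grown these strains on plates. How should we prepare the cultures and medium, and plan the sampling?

I'd use mixed nitrogen sources, light buffering and liquid precultures, with a short parent strain pilot against unbuffered medium to check growth, pH and sampling times.

1. Prepare 1.7 g/L YNB without amino acids or ammonium sulfate, 20 g/L glucose and 2.5 g/L each of ammonium sulfate and urea. Ammonium lowers pH and urea raises it, so they largely cancel. Add 12.6 mM Na₂HPO₄ and 3.7 mM citric acid, adjust to pH 6.0 and filter-sterilize, since heat decomposes urea. Include any required supplements and maintain plasmid selection. Expect pH to fall a few tenths, though sealed wells may differ. If it falls too far, test 100 to 150 mM MES instead or 10 g/L glucose, rechecking growth because strong buffer can lengthen the lag.
2. Grow three colonies per strain, including the parent, overnight in this medium at 30 °C. Dilute and regrow for 4 to 6 hours so that all start in exponential phase.
3. Wash and inoculate at OD600 0.1, including medium blanks. Run at 30 °C with the plate's recommended volume and shaking, under a gas-permeable seal that limits evaporation.
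4. Sample at zero, every 2 to 3 hours from about 8 to 20 hours, then at 24 and 48 hours. Glucose will probably run out within the first day, after which aerated yeast consume ethanol, so endpoints alone would mislead. If sampling would remove over 10% of a well, harvest parallel wells, splitting strains across runs as needed.
5. Measure OD, spin samples cold immediately and freeze the supernatants tightly capped for HPLC or enzymatic assays.

Include a cell-free well with a known ethanol concentration to estimate evaporative loss.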